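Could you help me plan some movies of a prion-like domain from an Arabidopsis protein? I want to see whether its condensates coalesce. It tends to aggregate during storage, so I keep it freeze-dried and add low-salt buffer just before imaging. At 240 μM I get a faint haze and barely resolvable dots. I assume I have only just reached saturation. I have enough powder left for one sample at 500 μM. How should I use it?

Spend that powder on lower concentrations. Sticky domains dissolved straight into buffer can stall as tiny particles that scatter weakly, so your haze could lie far above saturation.

First, remake a little at 240 μM, mix it with an equal volume of the same buffer, and watch for several minutes. Bigger droplets or a thicker haze would argue strongly against your being just above the boundary.

Next, prepare 7.5, 15, 30, 60 and 120 μM, extending downward if all contain droplets. Bring them to one pH, since acid left from purification increases with the powder added. At a fixed age, record diameters and the share of touching pairs that coalesce. Pick your condition from those measurements, even if another tube is cloudier. The useful range may span just one step.

Before dismissing the dots as aggregates, check their response to dilution and run a thioflavin T time course. Make your movies before that signal climbs.

The evidence for this behavior comes from a different protein and is thin. If your droplets simply grow and keep merging as concentration rises, going higher is reasonable.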